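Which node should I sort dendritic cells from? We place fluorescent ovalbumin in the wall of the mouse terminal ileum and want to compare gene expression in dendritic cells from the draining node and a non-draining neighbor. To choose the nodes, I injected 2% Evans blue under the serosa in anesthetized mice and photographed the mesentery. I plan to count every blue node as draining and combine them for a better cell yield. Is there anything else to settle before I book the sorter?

Best answer: Redo the map first, because both sample labels depend on it. At 2%, Evans blue and Chicago blue spread along the gut, lymphatics and nodes, so your "draining" sample could include nodes that never received ovalbumin.

Use black Chinese calligraphy ink, such as AMI, as supplied. Expose the nodes, start recording, and inject 10 µl into a small subserosal pocket with a 29G needle held horizontally, bevel up. The deposit stays compact while ink reaches the node within seconds. Follow the vessel and photograph at one minute. For ileum, expect the most distal of the four small-intestinal nodes.

Don't borrow India ink or graphite suspension instead. Both stay local without visibly draining. This ranking rests on qualitative observations of one brand of each ink, so check that your bottle darkens a lymphatic and node within a minute.

Before sorting, inject fluorescent ovalbumin in separate mice and analyze each node by flow cytometry after 24 hours. Labeled dendritic cells should be confined to the mapped node. Avoid pooling, which can dilute the signal about fourfold.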